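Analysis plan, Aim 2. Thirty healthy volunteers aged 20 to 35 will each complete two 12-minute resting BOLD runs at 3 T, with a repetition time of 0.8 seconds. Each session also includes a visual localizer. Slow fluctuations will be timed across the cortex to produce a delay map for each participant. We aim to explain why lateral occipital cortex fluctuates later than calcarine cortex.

Delays are conventionally read as blood transit, but arterial arrival differs by only about half a second, whereas local hemodynamic response timing varies by seconds. We will therefore attribute one-second differences primarily to slower local responses. Because findings across laboratories are mixed, we will check this by driving visual cortex synchronously with a wide-field checkerboard, mapping lags against the activated region's mean, and correlating them with resting lags. Agreement would show that the pattern needs no traveling trigger. We will not rely on global signal regression, since individual network signals carry similar delays.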